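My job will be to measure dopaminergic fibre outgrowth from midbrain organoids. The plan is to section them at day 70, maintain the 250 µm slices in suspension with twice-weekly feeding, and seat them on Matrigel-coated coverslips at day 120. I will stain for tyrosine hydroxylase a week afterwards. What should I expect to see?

The endpoint is carefully defined, but the material spends fifty days in another environment first. Living things settle into states that outlast their surroundings, so the route to an assay matters. I remember that yeast's ADH2 promoter works strongly in cultures raised on ethanol, yet weakly in those that turn to ethanol after their glucose runs out. The reason is uncertain.

My route is prolonged floating after a cut. In other brain organoids, that can leave slices unable to stick to coated glass, possibly because the wound heals over. I only suspect the same of midbrain tissue, but I should be prepared for empty coverslips, which would say nothing about whether these neurons can extend fibres.

I will keep most of the batch whole until day 120, cut it that morning and plate within 1–3 hours. A few early-cut slices plated alongside should show, at the two-day feed, whether the delay matters here. I will accept necrotic centres in the intact organoids, since these should drop out and leave rings able to attach.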